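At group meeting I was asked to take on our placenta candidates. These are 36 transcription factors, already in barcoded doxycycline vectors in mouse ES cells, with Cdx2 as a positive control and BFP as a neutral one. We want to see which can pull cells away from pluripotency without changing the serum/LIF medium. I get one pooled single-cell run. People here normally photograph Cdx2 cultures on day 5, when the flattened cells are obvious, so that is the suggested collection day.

Those photographs show Cdx2 cells growing alone. In my pool they will compete with ES cells that keep self-renewing. Strong factors slow division and raise death, so the better a candidate works, the scarcer it is likely to become. Falling behind by one doubling each day means roughly thirtyfold depletion by day 5. I don't need visible flattening anyway, because a potent factor shifts RNA within 12–24 hours.

I'll spend the run at about 24 hours. That may miss slow factors, and I'll see only the beginnings of lineage programs, but it protects the strongest hits.

Since this timing hasn't been widely tested, a plate pilot comes first. Cdx2, another strong factor and two weak ones go into separate wells for marker qPCR, counting and a death stain at 12, 24, 48 and 72 hours. The first clear response fixes my booking.

Afterward I'll mask the introduced factors' genes, compare distances from the BFP centroid in about 50 principal components, and check for pluripotency genes falling and trophoblast genes rising. Each score gets its cell count, and sparse factors get retested singly.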